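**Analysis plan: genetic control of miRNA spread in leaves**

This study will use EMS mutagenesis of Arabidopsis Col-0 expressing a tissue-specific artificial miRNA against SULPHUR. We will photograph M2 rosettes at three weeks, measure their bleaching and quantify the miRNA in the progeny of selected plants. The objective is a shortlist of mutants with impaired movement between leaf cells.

**Reporter.** The parent will carry a single-locus, epidermal ATML1 construct whose miRNA abundance approximates that of an established SUC2 reporter. We will not select for loss of SUC2 vein halos, because these remain evident, albeit diminished, in the movement mutants *pmr5* and *pmr6*.

**Primary outcome.** We will calculate chlorotic area divided by total rosette area and compare it with that of parental plants grown alongside. Partial regreening of the blade will qualify a seedling for follow-up.

**Exclusions.** No candidate will be removed solely for having less miRNA, since reduced abundance and reduced movement can occur together. We will calculate R = mesophyll miRNA / epidermal miRNA for the candidate, the parent and a hemizygous reporter control. An R below the parent's will count as support for impaired movement, with the hemizygote showing the effect of lower supply alone.

**Confirmation.** We will assess AGO1 loading, then measure arrival by immunoprecipitating mesophyll-expressed P19 and normalising captured artificial miRNA to miR159. Regreened lines with a lower R, normal loading and reduced arrival will be shortlisted.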